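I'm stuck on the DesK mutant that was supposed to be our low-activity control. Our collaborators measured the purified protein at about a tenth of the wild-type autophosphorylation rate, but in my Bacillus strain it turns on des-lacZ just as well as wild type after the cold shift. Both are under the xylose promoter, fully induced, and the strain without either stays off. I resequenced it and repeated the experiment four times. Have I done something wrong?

Probably not. My best bet is that a tenth of the activity still phosphorylates enough DesR to saturate the reporter, especially with DesK fully induced. Your result and your collaborators' can both be right, and more repeats won't separate the strains.

1. Test saturation first by titrating xylose for both strains, say 0, 0.01, 0.03, 0.1, 0.3 and 1%, without glucose, which represses the promoter. Sample before the shift and at 15, 30, 60 and 120 minutes, since accumulated LacZ hides rate differences. If the mutant falls behind at low induction, use that condition or express both in single copy from the native promoter.
2. The mutation may also weaken DesK's phosphatase activity, leaving the balance of phosphorylated DesR much the same. Raised expression at 37 C would point to this, and your collaborators could measure DesR dephosphorylation directly.
3. The defect may be milder in cells, particularly if they assayed the soluble domain or used low ATP. Consider this if the strains match throughout the titration, provided a blot shows similar protein levels. A weak kinase may suffice even at low expression, though, so ask them to recheck initial rates with fresh protein and higher ATP.

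If you just need a dependable control, use the phosphoacceptor mutant H188V, which cannot autophosphorylate. It gives you an inactive baseline, though, so try the titration first if you need intermediate activity. Any other mutants that look normal on des-lacZ will need an autophosphorylation assay before you call their kinase activity normal.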